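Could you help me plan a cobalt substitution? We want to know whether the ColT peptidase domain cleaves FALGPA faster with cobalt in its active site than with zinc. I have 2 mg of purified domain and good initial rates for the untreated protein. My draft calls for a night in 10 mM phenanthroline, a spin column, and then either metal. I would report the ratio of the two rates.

The usual choice is phenanthroline because it spares calcium, but overnight exposure leaves this domain unable to regain its lost activity, even with zinc and calcium together. Your ratio could approach one simply because both tubes contain the same surviving enzyme.

Establish a working zinc rescue first.

1. Hold the protein overnight at 4 °C in 10 mM EDTA, with a mock alongside.
2. Exchange into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Give portions of each no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.
4. Measure Vmax in matching buffers, taking the doubly supplemented mock as 100%.

Only the metal pair should give a clear increase, around fourfold. Labs have had mixed results, so confirm this with your batch.

Then try cobalt with calcium present. Substantial activity outlasts EDTA, and you must not credit it to cobalt. Compare each metal's gain over the calcium-only sample. Zinc recovery does not guarantee cobalt loading, so titrate cobalt and verify incorporation before comparing turnover.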